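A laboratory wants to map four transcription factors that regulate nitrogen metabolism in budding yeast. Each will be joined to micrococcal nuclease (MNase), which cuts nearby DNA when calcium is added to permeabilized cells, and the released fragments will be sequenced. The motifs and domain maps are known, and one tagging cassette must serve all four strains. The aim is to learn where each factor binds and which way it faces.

Use about 33 mostly hydrophilic linker residues, including a 3×FLAG tag between factor and MNase. Shortening this to 8 need not sharpen cuts or reveal orientation, and can abolish cleavage, probably when the tagged terminus sits far from DNA. Seek one-sided cutting by tagging the terminus held nearest the DNA. Call sites, and orientation at strong motifs, about 30 seconds after adding calcium. Validate late, poor-motif peaks independently, since they may be nonspecific. This length rests on limited evidence, so confirm that each fusion cuts at known sites.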